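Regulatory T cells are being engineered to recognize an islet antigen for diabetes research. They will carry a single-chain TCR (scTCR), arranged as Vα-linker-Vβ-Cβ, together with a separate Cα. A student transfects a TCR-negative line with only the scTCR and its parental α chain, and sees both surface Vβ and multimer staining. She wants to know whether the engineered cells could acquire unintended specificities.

**Does her result justify rejecting the receptor?**

It does not, because almost any α rescues this format when neither has another partner. Her regulatory cells will contain β chains that take up α, and Cα that occupies the scTCR. Only mispairing that survives both should count toward rejection.

**Which samples should she add?**

She needs the scTCR alone as background and with Cα as the intended assembly. She should then supplement scTCR plus α with full-length β, with Cα, and with both, repeating this for several human α chains. The β should be nonparental and from a different Vβ family. She should read the scTCR's Vβ and multimer, relying on multimer wherever Cα is supplied.

**How can she tell whether Vα is really replaced?**

She should introduce a CDR3α point mutation that removes binding while sparing expression with Cα. Borrowing a constant domain cannot repair that defect, so binding restored by parental α demonstrates replacement. Evidence is limited and no cutoff exists, so she should confirm in replicate primary regulatory cultures against mutant plus Cα.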